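To call the bottom layer of a synuclein sucrose gradient "fibrils" can overstate how much of this protein has formed fibres. Dense, non-fibrous clusters settle there too, and are distinguished by staying suspended in plain buffer. Whenever different species share a position, repeating the separation simply repeats the misassignment.

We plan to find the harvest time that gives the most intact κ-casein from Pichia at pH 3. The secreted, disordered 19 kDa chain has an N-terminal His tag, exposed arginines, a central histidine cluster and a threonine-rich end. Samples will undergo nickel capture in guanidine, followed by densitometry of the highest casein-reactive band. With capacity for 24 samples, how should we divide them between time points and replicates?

Every point on this curve depends on naming a species from its position. The highest band, like the bottom layer, is presumed to hold the most complete product. Yet host proteases cut casein, and O-mannosylation slows the fragments. The apparent best harvest could mark the accumulation of cleaved protein.

A fragment can run at double the intact calculated mass, and can survive denaturing nickel purification without a tag, probably by its own histidines. Begin, therefore, with early and late pilot samples. Compare tag and casein blots, preferably with constructs tagged at opposite ends, and Edman sequence the major bands. If a band proves to have both ends, follow it at six times in four independent cultures. If none does, postpone the time course and address the cleavage.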